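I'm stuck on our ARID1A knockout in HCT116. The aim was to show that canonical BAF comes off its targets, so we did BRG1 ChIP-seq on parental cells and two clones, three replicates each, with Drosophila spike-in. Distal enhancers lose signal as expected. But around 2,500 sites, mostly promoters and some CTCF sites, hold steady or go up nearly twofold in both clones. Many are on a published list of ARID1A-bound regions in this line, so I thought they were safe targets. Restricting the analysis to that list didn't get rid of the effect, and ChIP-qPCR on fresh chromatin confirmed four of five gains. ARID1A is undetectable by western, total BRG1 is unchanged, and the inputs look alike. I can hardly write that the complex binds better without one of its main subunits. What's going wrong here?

Probably nothing is going wrong. BRG1 is also the ATPase of PBAF and ncBAF, neither of which contains ARID1A, so your ChIP reports all three complexes and can rise even where canonical BAF is lost. The published list shows where ARID1A binds, but other complexes can occupy those sites too, which is why filtering didn't help.

There are two explanations worth testing, and both could apply:

1. PBAF and ncBAF retain or gain occupancy, perhaps using freed BRG1. This fits best, since PBAF favors promoters and ncBAF favors CTCF sites and promoters. ChIP for ARID2 or PBRM1, and for BRD9, would show it.
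2. ARID1B-containing canonical BAF compensates, as it is known to at some sites in HCT116. ChIP for ARID1B and DPF2, which is specific to canonical BAF, would show this.

Start with qPCR at your four confirmed gains and a few lost enhancers, in parental cells and both clones. Include parental ARID1A ChIP, with the knockouts as negative controls. DSG before formaldehyde usually improves recovery of these subunits.

Then sequence DPF2 in all three lines as your canonical BAF readout, and compare its changes with BRG1's separately at sites with and without ARID2 or BRD9. Where DPF2 falls while BRG1 rises, canonical BAF is leaving. Similar BRG1 gains at sites that never had DPF2 would also point to the other complexes. If the antibodies disappoint, see whether the gains disappear after a few hours of BRD9 degradation or after ARID2 or ARID1B knockdown.

For now, you can write that ARID1A loss reduces BRG1 at distal enhancers while BRG1 persists or increases at a subset of promoters and CTCF sites, where canonical BAF occupancy remains unresolved.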